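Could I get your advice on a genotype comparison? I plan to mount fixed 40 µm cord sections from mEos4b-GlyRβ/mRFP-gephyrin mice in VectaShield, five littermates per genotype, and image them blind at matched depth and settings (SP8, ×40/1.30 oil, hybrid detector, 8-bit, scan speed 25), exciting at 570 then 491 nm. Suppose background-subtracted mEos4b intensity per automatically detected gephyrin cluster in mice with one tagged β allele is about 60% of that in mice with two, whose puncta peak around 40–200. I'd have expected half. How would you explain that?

Let's ask what fails to cancel between genotypes. Fixation, mountant and depth should dim each fluorophore by the same factor, so they drop out. Detecting clusters on gephyrin also spares us from selectively losing dim green puncta.

Could the detector compress the brighter genotype? To turn 50% into 60%, we would need to lose about a sixth of the homozygote signal relative to the heterozygote. Peaks of 40–200 are below the 255 ceiling, and slow scanning collects photons over a long dwell time, favouring the hybrid detector's linear range. That much compression is unlikely.

An additive signal, such as green emission from immature mRFP, would survive local background subtraction. However, it would have to supply a fifth of the homozygote reading, which is a lot beside a bright tag. A section with mRFP-gephyrin but no mEos4b would measure it.

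Then we have the expectation itself. Exactly half assumes that tagged and untagged subunits contribute equally and that total synaptic receptor content is identical. Either a 60:40 contribution or about 17% fewer receptors in homozygotes would give your result. But if mice vary by roughly 15%, five per group gives a ratio of 0.60 with a standard error near 0.06, so we may have no discrepancy to explain.

I would read this as a valid measurement showing approximately proportional gene dosage, with untagged subunits filling the remaining places in heterozygotes. We should calculate the interval across mice. Only if it excludes 0.50 would I pursue a modest allele effect, using GlyR α1 staining to compare total synaptic receptor content.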